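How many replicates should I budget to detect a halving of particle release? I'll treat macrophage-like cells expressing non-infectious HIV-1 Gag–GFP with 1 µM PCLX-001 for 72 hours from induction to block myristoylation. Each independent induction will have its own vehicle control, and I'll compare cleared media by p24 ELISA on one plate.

Variation between inductions is the usual concern, but your paired controls allow for that.

Before counting replicates, notice that your endpoint sums everything detectable, however it arose. Extra contributors bias such sums upward, and repetition doesn't remove bias. Sludge tests overrate biodegradation in this way by counting all vanished dissolved carbon, some of which probably just sticks to surfaces.

Your extra contributor is soluble Gag, so more replicates could make you confident that the drug promotes budding. Under these conditions p24 can rise about threefold while particles fall below detection, apparently because unassembled Gag still leaves the cells.

Base the calculation on pelleted Gag instead. Start with three paired inductions, checking viability and cellular Gag. Clear at 3,000 g for 10 minutes, pellet through 20% sucrose at 120,000 g for an hour at 4°C, and blot equal proportions. Size the study from the variability of quantifiable pellet bands, and record blank lanes as below detection.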